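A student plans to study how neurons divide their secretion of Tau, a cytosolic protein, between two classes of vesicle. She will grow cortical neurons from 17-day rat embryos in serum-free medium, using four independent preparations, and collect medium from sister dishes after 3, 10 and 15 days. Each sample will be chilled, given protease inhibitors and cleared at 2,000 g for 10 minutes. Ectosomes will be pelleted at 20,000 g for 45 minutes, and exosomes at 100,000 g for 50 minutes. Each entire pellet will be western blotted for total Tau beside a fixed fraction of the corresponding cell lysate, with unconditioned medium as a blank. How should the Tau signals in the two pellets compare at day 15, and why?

Tau is cytosolic and associates with the inner face of the plasma membrane, where ectosomes bud. Exosomes form inside endosomes and enclose much less cytosol. A 300 nm ectosome holds roughly 27 times the volume of a 100 nm exosome, so exosomes would need a large numerical advantage to compensate.

Ageing neurons could die and spill Tau, mimicking secretion. However, the 2,000 g spin removes cells and large debris, and soluble Tau barely sediments in either later spin. Small neurite fragments could enter the ectosome pellet, but substantial degeneration would probably be needed to create the difference, and well-kept cultures are normally healthy at day 15. Lactate dehydrogenase release would check this.

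Handling could also redistribute Tau, but chilling disassembles stray microtubules, making them less likely to drag it down, and protease inhibitors preserve both fractions. Albumin from the medium supplement may contaminate the pellets, but loading each entire pellet avoids diluting the Tau signal through protein normalisation.

At day 15, the ectosome pellet should give the clearly stronger band, with exosomal Tau faint or undetectable, because larger vesicles budding from the cell surface capture more cytosolic and membrane-associated Tau. Both pellets should contain only a small fraction of cellular Tau.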